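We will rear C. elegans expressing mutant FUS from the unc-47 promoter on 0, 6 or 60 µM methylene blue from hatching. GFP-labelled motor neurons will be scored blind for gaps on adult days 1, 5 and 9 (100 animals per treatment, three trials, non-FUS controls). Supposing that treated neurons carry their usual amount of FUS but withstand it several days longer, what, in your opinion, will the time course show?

What we score as a gap is a stretch of neuronal process without visible GFP, so both the neuron's structure and its labelling matter. Could methylene blue simply turn down the transgenes? Less FUS would mimic protection, but we are supposing that FUS levels are unchanged, which removes that explanation. Dimmer GFP would tend to create apparent gaps, and the treated non-FUS controls would reveal it.

Could the dye hide the signal optically? It absorbs mainly red light and only weakly at GFP wavelengths, so across a worm's thickness the loss should be negligible. Without real protection, we would expect gaps to accumulate at about the same rate at all three doses.

With the supposed protection, we should see a curve shifted later. On day 1, gaps should be uncommon and the groups close together. By day 5, untreated FUS animals should have clearly more gaps than treated ones. By day 9, treated animals should also be accumulating damage, roughly resembling untreated animals several days younger, with the difference narrowing if the untreated group nears a plateau. Non-FUS controls should stay low throughout. The 60 µM dose may protect more than 6 µM, although the supposition doesn't require that.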